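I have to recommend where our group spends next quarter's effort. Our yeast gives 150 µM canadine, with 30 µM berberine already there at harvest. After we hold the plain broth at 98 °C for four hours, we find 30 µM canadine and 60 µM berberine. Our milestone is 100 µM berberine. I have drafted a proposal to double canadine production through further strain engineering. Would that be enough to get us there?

Numbers like these arise because canadine leaves the assay after one chemical step, whereas making berberine requires the removal of four electrons. Your missing 90 µM probably includes slowly reacting intermediates. Continuing to 36 hours can give around four times the new product, so your existing strain may suffice.

Before submitting the proposal, heat replicate capped portions with equal headspace at 98 °C. Assay them at 0, 4, 12, 24, 36 and 48 hours, with standards reaching 180 µM. Continue until berberine stops climbing beyond replicate scatter across widely spaced samples. The intermediates are inferred, but you can test for them by seeing whether late berberine gains outstrip canadine losses.

Then calculate net yield as (plateau berberine − 30)/150. Your milestone requires 70/150, or about 47%. Yields run from around a third to 80% depending on the lab and broth, so either outcome is plausible. If you clear 47%, simply adopt the longer hold. Otherwise, divide 70 µM by your measured yield to estimate the canadine titer that engineering must deliver.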